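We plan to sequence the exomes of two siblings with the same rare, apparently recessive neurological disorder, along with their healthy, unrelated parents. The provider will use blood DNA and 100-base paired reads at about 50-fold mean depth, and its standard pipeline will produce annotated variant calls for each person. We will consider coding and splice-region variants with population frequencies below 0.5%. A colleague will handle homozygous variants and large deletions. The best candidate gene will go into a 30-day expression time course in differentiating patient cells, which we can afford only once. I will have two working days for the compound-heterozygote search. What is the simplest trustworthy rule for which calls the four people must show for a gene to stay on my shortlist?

The natural rule is that both siblings carry the same two rare heterozygous variants in a gene, one from each parent. The question is whether that admits false candidates or discards the real one.

Two variants on the same chromosome could mimic a compound heterozygote, but the parents resolve this, because both variants would come from one of them. Requiring that parents carry nothing else in the gene would be too strict, since an extra rare variant may be harmless, so the test should apply to pairs. A new mutation is unlikely to appear in both children, and parental mosaicism is too uncommon to shape the main filter. Homozygous variants and large deletions are already covered.

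The pipeline's output is harder to dismiss. Individual variant lists usually omit both normal sites and sites that could not be called. A mean depth of 50 still leaves some exons with only a few reads, where a heterozygote can be missed or filtered out. The strict rule needs six positive calls, two in each child and one in each parent, and losing any one would silently remove the true gene. An innocent gene might then receive the only time course.

Accepting any gene with one shared variant would avoid much of that risk, but would leave too many to review in two days. Requiring a complete pair in at least one child, and rejecting it only on good contrary evidence, should leave a manageable number.

The rule should therefore be to keep a gene if either sibling has two qualifying heterozygous variants and no reliable genotype contradicts both siblings carrying both, with the mother carrying only one and the father only the other. An absent call counts as unknown unless about 20 good reads show only the reference allele, so the provider must supply the alignments. The winning pair should be confirmed in all four people by Sanger sequencing before the time course.

A handful of genes at most should survive review. The causal gene is very likely to be among them, provided both alleles are detectable coding or splice-region variants.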